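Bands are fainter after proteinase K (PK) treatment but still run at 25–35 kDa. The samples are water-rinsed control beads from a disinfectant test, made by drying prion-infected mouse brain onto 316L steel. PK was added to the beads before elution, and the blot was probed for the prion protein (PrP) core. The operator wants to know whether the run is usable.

Resistant PrP digested on steel can persist without shifting down 6–8 kDa, so position alone cannot diagnose failed digestion. Check identically processed uninfected beads, which must show clear PrP without PK and none with it. Confirm also that PK clears uninfected homogenate and shifts infected homogenate. If these controls pass, keep the run and score your bands as resistant. If uninfected beads retain signal, titrate PK until they clear. This pattern has been described under few conditions, so establish it with these controls in your own system.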